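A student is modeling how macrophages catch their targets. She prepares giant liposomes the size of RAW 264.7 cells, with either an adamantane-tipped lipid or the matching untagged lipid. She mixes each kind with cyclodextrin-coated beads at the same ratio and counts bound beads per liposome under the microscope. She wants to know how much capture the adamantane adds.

1. When does comparing tagged with untagged mislead?

It misleads when adamantane activates living macrophages. Ac4ManNAda raises CD11b, CD86 and F-actin in RAW 264.7 cells without cyclodextrin, which makes free-tag and plain-sugar controls necessary.

2. Could that happen here?

It could not, because liposomes have no signaling machinery or cytoskeleton, and the assay contains no cells.

3. How should she proceed?

She should subtract mean beads per untagged liposome from mean beads per tagged liposome, using similar sizes and independent batches. That difference answers her question.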